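Metabolite screens are supposed to find the molecule that reproduces a drug's effect. I'd have chased the biggest increases inside cells, but I read that the active molecule can decrease there, possibly through export, while remaining too dilute to notice in the medium.

I also read about predicting fat uptake from the transporter CD36 on chilled mouse macrophages. The dimmer subset actually absorbs more, perhaps because hidden transporter surfaces on warming. Both shortcuts judge traffic by what happens to be in one place.

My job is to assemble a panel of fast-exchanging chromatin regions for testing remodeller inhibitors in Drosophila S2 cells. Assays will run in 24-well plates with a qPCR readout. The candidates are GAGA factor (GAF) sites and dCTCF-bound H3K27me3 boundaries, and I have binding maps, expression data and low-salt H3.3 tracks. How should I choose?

Sorting by H3.3 would be another judgement of traffic from occupancy, which mixes arrival with length of stay. H3.3 would be my cellular metabolite, and eviction its export. If some nucleosomes favour H3.3 and rarely leave, an untested idea, I'd fill the panel with regions having little exchange to inhibit.

The genome-wide correlation does reverse at dCTCF boundaries: H3.3 peaks, but metabolic labelling shows less turnover than in adjoining chromatin. At GAF sites both go up. I'll therefore start with GAF sites. Because these patterns are averages, I'll label new histones, adjust for nucleosome density, and keep only regions that exceed their flanks.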